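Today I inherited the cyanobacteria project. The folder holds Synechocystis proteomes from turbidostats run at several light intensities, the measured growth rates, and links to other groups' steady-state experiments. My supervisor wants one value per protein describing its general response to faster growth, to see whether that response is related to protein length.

Growth slopes carry the errors and conditions of the experiment behind them, often enough to change their sign. Our turbidostats alone could therefore mask or invert a length trend.

I need a separate regression of ln(copy fraction) on growth rate from every usable experiment. I'll average each protein's slopes, weighting each by one over its squared standard error.

I don't know whether this organism has enough data. To check, I'll repeatedly drop random conditions and recalculate. If the length correlation keeps strengthening as the last conditions return, my estimate is probably too weak.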